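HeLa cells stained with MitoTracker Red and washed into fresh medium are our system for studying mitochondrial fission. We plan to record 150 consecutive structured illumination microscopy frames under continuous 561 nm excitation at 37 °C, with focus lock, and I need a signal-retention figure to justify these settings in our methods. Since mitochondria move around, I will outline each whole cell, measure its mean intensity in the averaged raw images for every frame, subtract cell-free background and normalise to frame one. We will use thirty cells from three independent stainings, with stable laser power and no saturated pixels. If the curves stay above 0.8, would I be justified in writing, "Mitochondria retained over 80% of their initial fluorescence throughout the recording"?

If mitochondria retain over 80% of their fluorescence, the whole-cell curve should stay above about 0.8. The proposed sentence requires the reverse to hold as well.

Stable power, focus lock and unsaturated pixels remove the main instrumental distortions. Averaged raw images avoid reconstruction scaling, and whole-cell outlines accommodate lateral movement. Bleaching would lower the curve and so be counted correctly.

Dye that leaves mitochondria but remains in the cell is different. MitoTracker Red accumulates according to membrane potential, and although its chloromethyl forms react with thiols, not all the dye need be covalently bound. Continuous excitation generates reactive oxygen species that can depolarise mitochondria and release the unbound fraction into the cytosol. Washing beforehand does not prevent this, and subtracting cell-free background does not remove it.

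For example, suppose mitochondria start with 100 units of signal, of which 10 bleach and 30 move into the cytosol. The whole-cell curve could read about 0.9 while mitochondria retain only 0.6. Such release is a risk rather than an established event here, but the measurement cannot distinguish it from retention, and thirty cells would share the same bias. It also matters for justifying the settings, since depolarisation can itself promote fragmentation.

The same images can separate these outcomes. Release would dim mitochondria while brightening mitochondria-free regions of the cell, whereas bleaching alone would brighten neither.

The whole-cell curves alone therefore do not justify the sentence. Segment mitochondria in every frame so that the masks follow their movement, using a method that does not simply drop dimming objects. Measure their intensity in the averaged raw images, subtract nearby cytoplasmic signal and normalise to frame one. Use the sentence only if that mitochondrial curve stays above 0.8.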